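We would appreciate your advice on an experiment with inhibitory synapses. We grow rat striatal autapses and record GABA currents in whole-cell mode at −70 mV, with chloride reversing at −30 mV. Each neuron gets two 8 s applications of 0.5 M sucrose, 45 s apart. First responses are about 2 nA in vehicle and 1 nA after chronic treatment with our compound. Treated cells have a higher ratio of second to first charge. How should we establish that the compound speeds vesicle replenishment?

Your vehicle currents are twice as large as your treated currents, and both have only 40 mV of driving force. That could produce your result with no change in replenishment. Sucrose can raise access resistance between applications, and larger currents then lose more driving force.

For a fully refilled pool, the peak ratio is about 1/(1 + I × ΔR/V), with I the first peak, ΔR the added uncompensated resistance, and V the nominal driving force. A rise from 7 to 14 MΩ would give 0.74 in vehicle and 0.85 with treatment, although charge is usually less affected. Such a doubling is plausible but poorly established, so measure it in your cells.

1. Deliver a 5 mV hyperpolarizing step about 100 ms ahead of each application. Divide 5 mV by the capacitive peak in nA to obtain MΩ. A check after washout could miss a temporary rise.

2. Choose exclusion limits beforehand, and use series resistance compensation if it is stable. Report both resistances and their ratio for each group.

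3. Find each response's voltage error, I × R, using the uncompensated resistance. If it is appreciable against 40 mV, replace each current magnitude with I/(1 − I × R/V), then subtract the plateau and integrate. See whether the treatment effect survives. This only tests sensitivity, because it assumes linear conductance and neglects dendritic errors and resistance drift within an application.

4. Look for lower recovery in cells with larger I × ΔR. If you find it, halve the vehicle currents with a slowly dissociating GABA-A antagonist. A ratio that climbs toward the treated value points to the artifact.

5. Record both groups under identical conditions and confirm similar resistance changes, remembering that equal changes will not cancel at unequal amplitudes.

Report relative recovery of charge at 45 s. An absolute fraction would also require complete depletion, with no residual desensitization or chloride shift.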